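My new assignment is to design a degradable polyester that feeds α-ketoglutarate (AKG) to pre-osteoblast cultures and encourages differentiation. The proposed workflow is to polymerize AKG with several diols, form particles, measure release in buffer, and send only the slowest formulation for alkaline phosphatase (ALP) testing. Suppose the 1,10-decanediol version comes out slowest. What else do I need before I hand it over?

I need to reorder the workflow, because it could discard the useful material before any cell sees it. Decanediol particles can lower ALP, whereas 1,8-octanediol particles raise it. That is known for particles near 1 µm in mouse MC3T3-E1 cells, and it could shift with our cells or our polymer's purity. If I sent decanediol alone and ALP fell, we might wrongly give up on AKG.

Octanediol will therefore be my default and my benchmark. Each rival gets compared with it at equal particle size, using 20, 60 and 120 µg/mL. I'll want day 7 viability and ALP per cell, with untreated and PLGA-particle wells for reference. Since each AKG released brings about one diol along, I'll also test free diol at its full-hydrolysis concentration. Promising rivals then need mineralization and macrophage cytokine assays.

Where only the particles are harmful, I'll repurify and repeat. Continued harm, or harm from the free diol as well, sends me back to octanediol. I'll rank by release last, and only among formulations that the cells tolerate and respond to.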